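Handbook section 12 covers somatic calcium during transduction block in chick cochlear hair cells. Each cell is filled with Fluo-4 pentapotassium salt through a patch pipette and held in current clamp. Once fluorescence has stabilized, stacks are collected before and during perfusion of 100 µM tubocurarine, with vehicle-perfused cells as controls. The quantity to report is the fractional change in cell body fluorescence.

1. Confirm the loading route. With AM esters, apical organelles appear to trap dye that stays bright during block, so measurement must be restricted to the lower soma. The salt delivered here does not cross organelle membranes readily, so that restriction is not needed.
2. Outline the whole cell body as usual, leaving out the bundle and pipette, because the dye throughout the cytosol reports the change.
3. Subtract background and divide mean intensity during block by the same cell's baseline.
4. Compare with vehicle-perfused cells to account for bleaching and drift.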